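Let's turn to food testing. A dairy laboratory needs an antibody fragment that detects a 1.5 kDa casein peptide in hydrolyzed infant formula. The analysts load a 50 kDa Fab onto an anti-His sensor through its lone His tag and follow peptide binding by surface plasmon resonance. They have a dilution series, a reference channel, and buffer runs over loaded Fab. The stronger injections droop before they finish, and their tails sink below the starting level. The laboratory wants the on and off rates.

Most of you would subtract both controls and run a global 1:1 fit. That assumes Fab leaves equally fast with and without peptide. But binding itself can apparently dislodge Fab held by one His tag, and no buffer run reproduces that. Here, losing one Fab in a hundred erases a third of the maximum peptide signal. Forcing the tails toward zero should inflate kd, while the early plateau distorts ka.

So first make sure the peptide isn't sticking to the reference. Then treat the phases separately. Keep each association curve up to its plateau, discard the droop, and fit R = Req × (1 − exp(−kobs × t)). Plot kobs against molar concentration, and read ka from the slope. Next, restart the clock at the end of injection and fit R = A × exp(−kd × t) + offset. Let that offset fall below zero, because the surface is now lighter. KD is kd/ka.

This remedy lacks independent validation, so move your windows, leave out the strongest injection, and report what you excluded. If estimates wander or residuals curve, repeat with biotin capture.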